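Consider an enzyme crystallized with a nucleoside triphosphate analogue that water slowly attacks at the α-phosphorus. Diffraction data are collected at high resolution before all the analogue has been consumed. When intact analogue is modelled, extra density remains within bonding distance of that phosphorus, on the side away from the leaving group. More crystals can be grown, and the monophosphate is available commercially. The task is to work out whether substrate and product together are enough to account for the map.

A map averages over unit cells. If a fraction q holds substrate and the remainder holds product, then

ρ(observed) = qρ(substrate) + (1 − q)ρ(product formed in place).

Fitting with a chosen product reference, at the correct q, leaves approximately

Δρ = (1 − q)[ρ(product formed in place) − ρ(reference)].

Thus even a true mixture leaves a residual if the reference has the wrong pose. In-line attack inverts phosphorus and puts the new oxygen opposite the broken bond, where it can remain without ordered metal or leaving group. Purchased product can instead bind with its phosphate relaxed away from that site. The residual is then an oxygen peak beside phosphorus, mimicking a fifth ligand.

The right reference follows from letting q fall to zero in the same system.

1. Grow identical analogue co-crystals and age them. Add no analogue, since fresh substrate can keep q above zero.
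2. Measure a first-order rate constant k by drop assays or phosphorus-31 NMR. Because exp(−3) is about 0.05, 95% conversion takes about 3/k. Lattice rates may differ, so sample several ages.
3. Require omit maps with a well-defined monophosphate and no β- or γ-phosphate, checking phosphorus anomalous differences where measurable. This establishes completion independently and avoids circular reasoning.
4. Starting without ligand, build the phosphate from omit density, and confirm it in several crystals.
5. Soak product into apo crystals. Superpose both references on the partly reacted structure to see which supplies the missing oxygen.
6. Refine substrate at q and aged product at 1 − q, both tetrahedral. If the leaving group departs after cleavage, its density gives q.

A pentacovalent model may fit equally well, and opposed tetrahedra can average to look flat. Therefore test the mixture's other predictions: a leaving group weaker than the α-phosphate, inflated leaving-group B-factors at full occupancy, and fading attacking water.

The pose difference rests on one enzyme, with relaxation inferred. Elsewhere product may relax or escape before collection. If step 5 gives matching poses, either serves.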